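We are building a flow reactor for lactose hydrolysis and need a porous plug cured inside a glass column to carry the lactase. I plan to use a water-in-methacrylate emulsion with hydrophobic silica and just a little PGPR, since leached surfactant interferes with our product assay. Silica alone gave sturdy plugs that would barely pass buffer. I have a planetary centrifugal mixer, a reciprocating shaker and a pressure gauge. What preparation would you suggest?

The usual preparation dissolves surfactant in the monomer along with the silica, but that can ruin emulsion stability, probably by shifting particle wettability. Stirring it into the completed emulsion avoids that trouble, yet at your low dose the plug may remain sealed.

I would introduce it partway through instead. Disperse the silica and initiator in monomer, for which your planetary mixer is fine. Then switch to the shaker at low speed, because centrifugal mixing may not take up the water. Divide the aqueous phase into three lots and work in two, using 25-second bursts. Now add PGPR diluted one to one by mass with monomer, trying 2.5 wt% PGPR relative to total monomer. Follow it with the last lot, shake until even, load the column and cure. The idea is that silica anchors first and the final water gives PGPR somewhere to adsorb.

That explanation is tentative, reports from different labs conflict, and your chemistry differs from the acrylate/thiol and hydroxyapatite system behind these values. Cast plugs with identical doses added early, partway and last, then compare back pressure and fracture images.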